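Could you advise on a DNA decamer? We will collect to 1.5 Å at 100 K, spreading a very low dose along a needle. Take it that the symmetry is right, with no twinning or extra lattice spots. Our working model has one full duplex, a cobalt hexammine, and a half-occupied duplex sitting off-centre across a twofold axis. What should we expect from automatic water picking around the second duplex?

Radiation damage is the usual concern with weak solvent peaks, but your cold, low-dose collection makes it an unlikely culprit.

I would think harder about having two placements of one object in the same region. Each cell contains only one, yet the experiment reports their average, and a peak carries no label saying which placement produced it. Your second duplex will be overlaid on its mate at half strength. Expect the picker to reject real waters that seem to clash with the mate, and to put false ones into poorly fitted DNA density. The resulting hydration pattern could belong to neither duplex.

Try building in a temporary doubled cell. Its benefit for half-occupied DNA is unproven, so treat it as a trial.

Find an axis along which the two orientations alternate without collision, and confirm that your space-group operators generate that arrangement. Put in the ordered duplex twice and the other once, all at occupancy 1. For doubling along a, reindex as (2h, k, l), then give free-R flags to all reflections, including the unmeasured half, without changing existing flags. REFMAC5 will substitute calculated terms for those absent, which should leave one duplex per site in the map.

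The difference map still repeats with the original cell, so assign each water by its hydrogen bonds. In every round, copy the corrected ordered duplex onto its translated partner and refine with NCS restraints. Then return to the true cell, set the second duplex and its solvent to 0.5, and refine once against the original data. Deposit that model if geometry, R-free and difference density support it.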